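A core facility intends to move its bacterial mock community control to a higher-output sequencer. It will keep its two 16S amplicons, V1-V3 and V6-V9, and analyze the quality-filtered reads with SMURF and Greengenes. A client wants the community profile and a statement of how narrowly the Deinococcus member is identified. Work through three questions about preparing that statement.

Question 1. Most analysts would reconstruct both regions together and quote the Deinococcus candidates from that run. What does this miss?

Answer. It misses whether one region does better. In a two-region mock community, joint reconstruction lowers average ambiguity and matches or beats each species' worse region, yet about two species in five are less well resolved than by their better region. The joint output does not show which ones.

Question 2. What should the facility calculate?

Answer. It should run V1-V3 alone, V6-V9 alone and both together, holding reads, references and filtering constant. Within each run, it merges groups by species, removes species totaling under 0.1% and renormalizes. It then scales the weights p of all Deinococcus candidates, across all their groups, to sum to one. Ambiguity is exp(−Σ p ln p), the effective number of candidates.

Question 3. Suppose the values were 3 for V1-V3, 11 for V6-V9 and 6 jointly. What should the client receive?

Answer. V1-V3 would be narrower, which does not establish that it is correct. Send the joint community profile and all three values, and retain both the V1-V3 and joint lists until independent evidence, such as Sanger sequencing, settles the identity.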